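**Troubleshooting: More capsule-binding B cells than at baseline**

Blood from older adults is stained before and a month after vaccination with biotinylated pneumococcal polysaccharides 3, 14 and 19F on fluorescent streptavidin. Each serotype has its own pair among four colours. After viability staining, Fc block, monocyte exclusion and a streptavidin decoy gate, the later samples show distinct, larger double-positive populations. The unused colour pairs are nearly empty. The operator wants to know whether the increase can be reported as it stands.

The usual approach is to count double-positive B cells after dump and decoy gating, and its flaw is that it also accepts cells holding the polysaccharide through a receptor other than their antibody. This matters with sialylated capsules, such as those of group B Streptococcus. Their sialic acid apparently engages Siglecs on some B cells, so those probes call for pre-blocking with 10 µg/mL anti-Siglec-9.

Pneumococcal capsules 3, 14 and 19F contain no sialic acid. That route of binding is therefore absent, and there is no reason to restain with a Siglec blocker.

Proceed with the ordinary analysis:

1. Count live B cells positive for the assigned pair and negative for the other two probe colours.
2. Divide by total B cells, and compare each donor's two visits.
3. Use the unused pairs to estimate the detection limit.
4. Keep the routine specificity checks, including competition with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes.

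Keep probes near 5 µg/mL in later runs, and report the increases that clear background.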